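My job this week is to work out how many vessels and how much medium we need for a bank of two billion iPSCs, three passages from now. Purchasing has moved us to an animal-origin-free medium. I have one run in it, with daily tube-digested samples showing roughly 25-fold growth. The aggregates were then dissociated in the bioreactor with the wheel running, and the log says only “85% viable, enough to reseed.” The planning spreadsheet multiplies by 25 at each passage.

The growth figure comes from unstirred tubes, but the bank will come from stirred harvests, and nobody has compared the two in this medium. The 85% cannot bridge that gap, since cells that burst or get caught in released DNA drop out of the measurement. I could be losing half at every harvest, which over three passages would leave an eighth of the forecast. The survivors might also grow more slowly.

Before ordering, I will run a spare vessel beside one in our previous medium. From each, I will take 3 mL with the aggregates fully suspended, pellet it, and digest it in 1 mL Accutase without stirring, matching the vessel's 20 minutes at 37°C. One-third of that concentration, multiplied by the remaining culture volume, gives the cells available. Harvested cells divided by available cells gives recovery.

Each passage in the spreadsheet then gets its own measured growth multiplied by recovery. Poor recovery at matched enzyme time would suggest shear, without proving it. I will budget on the previous medium until three consecutive passages hold up.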